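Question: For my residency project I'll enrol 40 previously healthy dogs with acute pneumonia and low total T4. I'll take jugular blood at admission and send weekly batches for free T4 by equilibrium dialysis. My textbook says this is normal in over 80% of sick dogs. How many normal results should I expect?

Best answer: Your entry rule changes the denominator. A percentage earned partly by easy cases drops once they are removed, and here the easy cases are dogs with normal total T4, whose free T4 is hardly ever low. Counting on 32 or more normal results could leave you mistaking the remainder for thyroid disease.

Assuming that your dogs are euthyroid, allow for 41% to 97%, or roughly 16 to 39 dogs, before sampling variation. Laboratories get conflicting results for reasons still unknown, and measurement conditions can make a large difference, so yours could be near either end.

To narrow the forecast, ask what your laboratory finds with its current kit in sick euthyroid dogs with low total T4. Until then, quote the whole range. Also book repeat tests after recovery, two to four weeks after discharge, since low free T4 during pneumonia doesn't establish hypothyroidism.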